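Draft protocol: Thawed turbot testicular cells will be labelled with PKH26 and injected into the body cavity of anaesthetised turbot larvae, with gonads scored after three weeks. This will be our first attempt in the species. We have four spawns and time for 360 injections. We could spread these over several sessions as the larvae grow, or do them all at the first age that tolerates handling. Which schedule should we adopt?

Comments: The second schedule commits everything to one end of a developmental range. Its attraction is that immunity is least mature there, but other properties of a host change with age too. If the target organ is receptive only briefly, the best age can lie in the middle, where an early session would never find it.

That is probably what happens in Senegalese sole. About a quarter of larvae injected as metamorphosis starts, around day 10 at 22 °C, incorporate donor cells, whereas both younger and older ones do less than half as well. Turbot may behave similarly, in which case a single early session would waste cells and understate what the method can do. This is only a suspicion, and the sole's calendar won't transfer, so take the first schedule and tie it to visible development.

1. Examine each spawn daily, recording length, temperature and eye position.
2. Inject 30 larvae per spawn before metamorphosis, 30 at its onset and 30 after it, keeping the cell preparation and dose alike.
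3. Keep uninjected siblings for every stage, to show background deaths and fluorescence.
4. Score each group three weeks after its own injection, reporting survival separately.
5. Commit valuable cells to the stage that performs best across spawns.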